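A polystyrene film 200 nanometres thick can smooth out a surface step several times faster on a nonstick coating than on bare silicon, because it slips. An analysis that allows no slip still matches the profile, but reports the extra speed as low viscosity.

Counts of founding virus genomes in plant cells can also come out low. Two fluorescent reporters may, for unknown reasons, found unequal shares of lineages. Assuming a half each turns the resulting lack of two-colour cells into fewer founders. In each case, an answer is displaced by a quantity that was stipulated.

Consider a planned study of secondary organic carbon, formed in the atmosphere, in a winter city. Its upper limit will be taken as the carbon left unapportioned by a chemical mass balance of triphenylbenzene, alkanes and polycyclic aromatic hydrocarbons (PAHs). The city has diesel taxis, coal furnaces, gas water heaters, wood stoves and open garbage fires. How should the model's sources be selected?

Selection stipulates that everything excluded contributes nothing. If that is wrong, the included terms are displaced, along with any remainder calculated from them. Dismissing gas as minor would be like disallowing slip. One might expect its carbon simply to join the remainder, but in this system the remainder can shrink, by around a quarter on limited evidence. The upper limit would then be too low.

The probable explanation is that gas emissions are PAH-rich, so other sources need far more carbon to replace them. Triphenylbenzene does not restrain garbage enough: omitting gas worth 1–2% of organic carbon can enlarge garbage 1.3–1.7 times with similar fit statistics. Include all five sources in the base run, whether or not each has a unique tracer. Refit with only gas removed, compare garbage and the remainder, and take the upper limit from the run that includes gas.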